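To place a phosphate at one chosen position in a protein, biochemists reassign a bacterial stop codon to phosphoserine. Full-length product seems proof of success. In strains without the termination factor RF1, however, a missed insertion is patched with a common amino acid, so yield stays high while phosphate content falls.

To identify what shortens annexin A2 on cultured endothelial cells, one might inhibit the protease plasmin. The shortened protein persists, because a second protease cuts close by, and plasmin is wrongly dismissed. Both readouts pool the work of two mechanisms, and so barely register the loss of one.

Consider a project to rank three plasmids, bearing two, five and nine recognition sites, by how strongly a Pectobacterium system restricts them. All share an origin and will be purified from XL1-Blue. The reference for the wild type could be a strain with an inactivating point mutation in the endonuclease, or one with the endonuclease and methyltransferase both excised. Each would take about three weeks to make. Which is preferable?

Colony counts likewise pool every way of destroying a plasmid. The system's endonuclease corresponds to plasmin, and the other cutter would be a Type IV nuclease, which recognises methyl groups such as those added by E. coli Dcm. If it acts in the reference strain, restriction will be underestimated, and the ranking may be scrambled as well.

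The annexin problem calls for two inhibitors, because both proteases are already active. This nuclease, where present, can be held silent by the methyltransferase, so excising both genes risks raising a new barrier as the old one falls. Choose the point mutant, and for each plasmid divide its transformants per microgram by the wild type's. Before trusting an excision strain, compare plasmid prepared from it, from the wild type and from E. coli. Also express the methyltransferase during competent-cell growth, with an empty-vector control. Improvement confined to the methylated preparations would mark that strain as an unsuitable reference.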